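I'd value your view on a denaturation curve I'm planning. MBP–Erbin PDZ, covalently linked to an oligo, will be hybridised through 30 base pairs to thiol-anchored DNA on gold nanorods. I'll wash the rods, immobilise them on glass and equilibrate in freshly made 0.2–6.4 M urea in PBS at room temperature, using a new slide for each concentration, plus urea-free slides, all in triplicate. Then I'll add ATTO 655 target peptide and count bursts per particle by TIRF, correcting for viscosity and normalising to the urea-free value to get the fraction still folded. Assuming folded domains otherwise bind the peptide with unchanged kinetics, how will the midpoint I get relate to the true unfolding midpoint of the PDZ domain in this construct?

Burst rate counts domains that are both folded and still attached, so I'd first ask whether urea could melt the tether and mimic unfolding. A typical 30-base-pair duplex melts at roughly 65–75 °C in PBS, and urea lowers that by roughly 2–2.5 °C per molar. Even at 6.4 M, you're still some 25 °C or more below melting, so it should hold, as should the thiol anchor. Fresh urea makes carbamylation negligible, and peptide at single-molecule concentrations won't appreciably stabilise the folded state. With viscosity corrected and binding kinetics unchanged, normalised counts track the folded fraction. Your midpoint should match the domain's true midpoint in this construct, within experimental error.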